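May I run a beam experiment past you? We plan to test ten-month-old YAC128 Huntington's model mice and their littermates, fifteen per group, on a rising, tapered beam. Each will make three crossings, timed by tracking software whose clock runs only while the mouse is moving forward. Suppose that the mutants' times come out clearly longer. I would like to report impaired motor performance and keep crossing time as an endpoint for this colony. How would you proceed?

Your clock runs only during forward movement, so the longer times you describe would already have the pauses taken out. Mutants that are slower on that measure can be read in the usual way.

The trouble with timed crossings comes when impaired animals match or beat their controls. BACHD mice on FVB/N and young N171-82Q mice can arrive first despite rotarod deficits, possibly through poor control or a rush for safety. Neither possibility would undermine your result. Both would shorten the mutants' times, and stops to explore add nothing to either group's total. Slower beam crossing is also a recognized finding in YAC128 mice.

I would run the standard procedure.

1. Give both genotypes identical training, and test them in mixed order at the same time of day, so that practice and scheduling affect them equally.
2. Keep the handler blind to genotype, and use the same start line, finish line and tracking settings throughout.
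3. Decide beforehand how to handle falls and unfinished crossings. Log them, along with slips, and never enter a partial crossing as a short time.
4. Average the completed crossings for each mouse, so that the animal is the unit of analysis.
5. Compare the genotypes with a two-sided test, accounting for sex if you use both. The direction of beam results differs between labs, and this comparison is your check of it for this model, age and apparatus.
6. Present the individual values, the group difference and its confidence interval. State in the methods that stationary periods were excluded, so that readers know the difference reflects slower travel.

If the mutants take longer, as you suppose, report impaired beam performance and keep crossing time as your endpoint at this age.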